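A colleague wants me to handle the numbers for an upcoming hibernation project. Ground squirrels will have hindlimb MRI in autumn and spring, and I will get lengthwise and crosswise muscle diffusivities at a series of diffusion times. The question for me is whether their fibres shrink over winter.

I could manufacture shrinkage, plus higher permeability, just by fixing spring's free diffusivity (D0) too high in the random permeable barrier model. Going too low reverses both, and reasonable-looking diameters wouldn't reassure me. Human leg calibrations may not transfer, so I'll get D0 from unconstrained regional fits, then refit at lengthwise diffusivity, at my fitted share of it, and lower. Permeability gets no biological reading, being erratic or largely dictated by D0. If spring ranks smaller in the free fits and every refit, I'll report shrinkage of D0-dependent size. Otherwise, I'll leave the question open.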